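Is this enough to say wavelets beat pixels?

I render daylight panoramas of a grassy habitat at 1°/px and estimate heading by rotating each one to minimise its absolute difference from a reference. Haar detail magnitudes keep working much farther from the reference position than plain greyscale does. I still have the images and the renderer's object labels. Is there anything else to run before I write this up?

Use those labels to zero the sky in both reference and test views, keep the other intensities, and rerun the pixel match. Check that this actually softens the skyline contrast.

Bright sky probably makes plain greyscale lock onto close silhouettes, which move most when you do. Haar details already blank uniform sky, so that alone could explain your gain. At your resolution, adjusted pixels may even win, although rankings vary by scene. Claim a wavelet advantage only if it survives this control. It is likeliest near 0.5°/px, where fine, distant detail remains visible.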